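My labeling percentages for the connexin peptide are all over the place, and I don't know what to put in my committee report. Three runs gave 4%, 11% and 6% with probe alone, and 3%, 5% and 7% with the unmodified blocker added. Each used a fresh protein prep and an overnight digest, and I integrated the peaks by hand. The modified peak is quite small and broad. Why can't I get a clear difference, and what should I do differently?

Most likely your measurement noise is as large as any blocking effect. The means are 7% and 5%, and with this scatter, three runs can neither show nor exclude competition. I'd work through these causes in order.

- Integration is the main suspect, because baseline choice can dominate a small, broad peak. Reprocess in Skyline or similar, with identical charge states, a narrow mass tolerance and fixed boundaries. Confirm the peak by MS/MS and its absence without UV. Photoadducts often elute as several isomers, so include them all.
- Preps and digests add variation. Split one prep across both conditions and process them together. Labeled hydrophobic peptides stick to plastic and some adducts hydrolyze, so try low-binding tubes and a four-hour digest.
- The blocker may not be filling the site. Preincubate for 30 minutes at 50 to 100 times the probe concentration, solubility permitting, with matched solvent.
- Labeling may be largely nonspecific, which is common with greasy probes on membrane proteins. Lower the probe to around its Kd or below.

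The quickest diagnostic is to inject one existing digest three times. Scatter there points to the LC-MS or integration, while tight values point to the prep, irradiation or digest.

Then run probe alone and probe plus blocker in triplicate from one prep, with a no-UV control and randomized injection order. Once that is reproducible, repeat on two more preps and compare ratios within each. If the peak stays too weak, use targeted PRM, or enrichment if your probe has a click handle. If tight replicates still show no competition, call the site unresolved, since a weak, hydrophobic blocker may fail to protect a real site. Titrate the probe next: a plateau favors a real site, while linear growth suggests weak or nonspecific binding.

For the committee, plot all six points, joining any that shared a prep, and write: "Apparent labeling was 7.0 ± 3.6% with probe alone and 5.0 ± 2.0% with blocker (mean ± SD, n = 3). Competition was not resolved at this precision, and matched replicates with standardized integration are planned." The word "apparent" matters because modified and unmodified peptides ionize differently.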